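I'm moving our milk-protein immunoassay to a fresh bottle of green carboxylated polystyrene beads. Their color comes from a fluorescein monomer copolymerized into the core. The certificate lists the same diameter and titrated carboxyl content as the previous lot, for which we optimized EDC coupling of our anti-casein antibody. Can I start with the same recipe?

Yes, keep your recipe. Matching titrations can conceal lost coupling sites when beads carry oleate-capped nanocrystals, which gather at the surface and probably block carboxyls. Your color comes from a molecular dye fixed in the core, so that cause is absent, and the matching certificates are a reasonable guide.

Activate the same bead mass, add your established amount of antibody, then quench, block and wash as before. Run your routine casein standards on the old and new conjugates together, and accept the lot if it meets your normal limits.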